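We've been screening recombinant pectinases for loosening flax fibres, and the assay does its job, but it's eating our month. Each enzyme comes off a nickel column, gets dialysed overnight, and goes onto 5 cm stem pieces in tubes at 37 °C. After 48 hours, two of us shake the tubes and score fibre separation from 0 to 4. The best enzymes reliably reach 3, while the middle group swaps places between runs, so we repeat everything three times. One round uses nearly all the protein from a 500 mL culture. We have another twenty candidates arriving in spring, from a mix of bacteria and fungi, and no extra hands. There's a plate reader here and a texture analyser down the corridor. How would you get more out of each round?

I'd shrink the assay and replace the shake score with a measurement, keeping the full test for finalists. Your middle group probably swaps places because the enzymes differ by less than the stems do, and a five-point scale can't resolve that.

Start with a plate assay so you can dose by activity. Use 0.2% polygalacturonic acid and methylated citrus pectin, reading lyases at 235 nm in UV plates and hydrolases by reducing sugars. Try pH 4 to 10 in steps of one unit, with 0.5 mM calcium and no phosphate for pectate lyases. Fungal polygalacturonases generally prefer acid and pectate lyases alkali, but even related enzymes can differ widely. Use this to choose conditions and drop dead preps, but not to rank them, because activity on soluble pectin can predict retting poorly.

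Then put 1 cm stem pieces in 0.5 mL in sealed deep-well plates, with six replicates at two doses tenfold apart. Group the enzymes into a few buffers near their optima, since one shared buffer can make a good candidate look weak. If your retting process has a fixed pH, rank them at that pH instead. Take the middle of stems of similar diameter from one batch, spread each stem's pieces across treatments, and presoak them to remove solubles. Include each buffer alone and your best enzyme on every plate, subtract the matching buffer's effect, and express results relative to that enzyme, noting the pH. At 24 hours, sample the liquid for released uronic acids and give every piece the same timed vortex, then photograph it and measure the freed fibre area in ImageJ.

At that scale, 50 to 100 mL cultures should do for most candidates. Purify them in parallel on nickel spin columns and use desalting columns instead of dialysis, which saves a night.

Before spring, run six known enzymes spanning good to poor on two separate days, in your current buffer, and keep whichever readout repeats best and matches your existing scores. If neither does, try the texture analyser, measuring the force to peel the bark from longer pieces. Otherwise save it for the top five, as mounting samples is slow, and check their fibre strength too. I'd also stop repeating the middle group now, unless one is unusually easy to produce or has an optimum far from your current pH.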